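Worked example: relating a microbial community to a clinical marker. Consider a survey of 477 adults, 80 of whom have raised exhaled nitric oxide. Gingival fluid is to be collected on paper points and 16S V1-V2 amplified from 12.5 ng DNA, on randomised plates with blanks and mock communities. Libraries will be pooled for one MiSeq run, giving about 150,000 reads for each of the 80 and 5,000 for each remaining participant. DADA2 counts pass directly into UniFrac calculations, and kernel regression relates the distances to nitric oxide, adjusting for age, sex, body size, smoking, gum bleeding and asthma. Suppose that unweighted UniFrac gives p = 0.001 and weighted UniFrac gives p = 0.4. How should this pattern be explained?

Unweighted UniFrac scores presence and absence, so it is sensitive to sequencing depth. A taxon at 0.005% abundance yields about seven reads in 150,000 but is usually missed in 5,000. Because only participants with raised nitric oxide were sequenced deeply, they will appear to carry extra rare lineages even if the communities are identical. Weighted UniFrac follows abundant taxa and changes little with depth. Neither plate randomisation nor the covariates remove this bias.

The pattern is therefore what the thirtyfold depth difference alone would produce, and it cannot be credited to rare organisms. Rarefy all samples to a common depth, near 5,000 reads, and retest before claiming an association.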